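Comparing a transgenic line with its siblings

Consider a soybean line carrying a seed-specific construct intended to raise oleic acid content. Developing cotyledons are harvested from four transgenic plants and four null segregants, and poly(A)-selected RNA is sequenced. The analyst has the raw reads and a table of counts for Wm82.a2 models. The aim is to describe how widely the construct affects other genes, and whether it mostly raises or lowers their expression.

A quick tally could report one difference in rRNA content as dozens of regulated genes. Wm82.a2 includes ribosomal DNA (rDNA) segments among its gene models, and these collect the rRNA that escapes poly(A) selection. All appear lower in whichever group retains less. They can survive significance, fold-change, abundance and splice-variant filters and form a quarter to a third of that side of the list.

The essential step is to identify them by sequence, since their descriptions may be blank or misleading. Align the annotated transcripts to nuclear and organellar rRNAs, flag matches of about 90% identity over 100 bases, and examine marginal ones. Ribosomal protein genes encode real mRNAs and stay in the analysis.

Drop the flagged models before normalization and testing, keeping one entry per locus. Present the higher and lower totals alongside those obtained with rDNA included.

These precautions rest on limited evidence, so plot each library's rRNA read fraction by genotype and extraction batch. A difference may reflect carryover. Attributing it to the construct requires an independent assay on unselected RNA.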